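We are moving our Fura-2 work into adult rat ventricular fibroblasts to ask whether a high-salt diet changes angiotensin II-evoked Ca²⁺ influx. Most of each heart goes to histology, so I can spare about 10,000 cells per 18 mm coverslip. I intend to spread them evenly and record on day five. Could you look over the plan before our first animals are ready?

Change the seeding first. Even coverage gives you about 40 cells/mm². Adult mouse cardiac fibroblasts grown that thinly on glass become myofibroblast-like within about five days, release less Ca²⁺, and can lose measurable influx. If rat cells do likewise, both diet groups could read zero.

Keep your cell number and shrink the area. Pre-plate the non-myocytes in 10% serum, changing the medium at two hours. The next day, trypsinize, wash, and resuspend at 1,000 cells/µL. Set 10 µL on each dry coverslip as a bead no wider than 6 mm. After one to two hours in a humidified incubator, gently add 1–2 mL of medium. Replace serum with 0.01% bovine serum albumin at least 24 hours before recording from the patch's interior.

Aim above 300 cells/mm², with density and culture age matched between diets. That target rests on limited mouse evidence, so first plate control rat cells at several densities. Stain for α-smooth muscle actin, and check which densities give a sustained rise when Ca²⁺ is restored after stimulation.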